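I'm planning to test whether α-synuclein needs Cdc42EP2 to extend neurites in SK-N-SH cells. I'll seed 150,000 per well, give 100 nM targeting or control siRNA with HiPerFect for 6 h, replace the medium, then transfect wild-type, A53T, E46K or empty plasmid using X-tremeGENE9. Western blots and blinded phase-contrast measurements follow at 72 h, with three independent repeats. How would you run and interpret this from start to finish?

I start with what the images measure: the length of processes on whichever cells remain attached, transfected or not. SK-N-SH cultures mix neuron-like and flat cells, so I'd fix the criteria for tracing beforehand and image before crowding hides the neurite tips.

Could two transfections and 100 nM siRNA suppress outgrowth by themselves? They could, but the control siRNA wells receive the same treatment. General stress would erase the α-synuclein response there too, giving an uninformative experiment rather than false dependence. If Cdc42EP2 were irrelevant, I'd expect a similar gain over empty vector with either siRNA.

What else could remove that gain only in the targeting wells? Knockdown might reduce plasmid expression, which the α-synuclein blot will reveal, or leave cells unable to extend neurites at all, which the knockdown plus empty vector wells will help expose. A sequence-specific off-target effect is also credible at 100 nM, so a positive result deserves confirmation with a second sequence or an siRNA-resistant rescue.

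I'd therefore run it as planned, with all eight combinations in each repeat and matched DNA and reagent amounts. At 72 h, I'd trace the longest neurite per eligible cell, note cell density, and blot for Cdc42EP2, α-synuclein and a loading control. After confirming knockdown, comparable expression and a wild-type response under control siRNA, I'd compare each construct's gain over its own empty vector between the two siRNAs. A lost or smaller gain, with basal neurites preserved, supports a requirement for Cdc42EP2. An unchanged gain despite strong knockdown argues against one, while collapse in every knockdown group suggests a general role in neurite growth. A mutant can be tested for dependence only if it promotes outgrowth under control siRNA.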